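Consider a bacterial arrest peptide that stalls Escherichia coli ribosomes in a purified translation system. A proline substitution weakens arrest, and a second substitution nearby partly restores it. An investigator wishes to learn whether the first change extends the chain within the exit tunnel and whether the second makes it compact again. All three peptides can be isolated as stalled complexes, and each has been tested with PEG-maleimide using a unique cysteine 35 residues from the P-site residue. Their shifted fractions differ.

Compaction is inferred from the number of residues that the ribosome protects, which one position cannot reveal. Cysteines beyond the tunnel label to a plateau that depends on the construct. A compact chain may reach about half while an extended one reaches only a quarter, so treating the weakest signal as the deepest burial can invert the result. Compact chains can also have low plateaus. The reason for these differences is not established.

The following procedure gives each peptide its own baseline.

1. Introduce single cysteines 20, 25, 30, 35, 40 and 45 residues from the P-site residue in all three peptides. The inner sites are essential, because 35 may be exposed in every case.

2. Treat isolated complexes identically, for example with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate the peptidyl-tRNA, and separate the products on a gel.

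3. Correct for background and calculate f = shifted/(shifted + unshifted). Extend any scan that lacks a protected floor or an exposed plateau.

4. Divide each peptide's values by its own plateau, and report the interval in which the ratio crosses 0.5.

5. Compare the intervals. Extension moves the boundary toward the P site, and restored compaction moves it outward again. Expect protection of roughly the first 20 to 25 residues in extended chains and 30 to 35 in compact ones.

6. Calibrate with compact and extended references, since those ranges derive from one peptide. A chain ending just short of the complete arrest motif, held on mRNA without a stop codon, can be the extended reference. Verify that the complete motif keeps its boundary when held this way.

7. Release the chains with RNase and confirm that protected cysteines become reactive. Labelling may still reach only about half.

The boundary does not distinguish a local helix from diffuse compaction. Arrest must be measured separately, because extended chains can stall and recompacted chains may not stall fully.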